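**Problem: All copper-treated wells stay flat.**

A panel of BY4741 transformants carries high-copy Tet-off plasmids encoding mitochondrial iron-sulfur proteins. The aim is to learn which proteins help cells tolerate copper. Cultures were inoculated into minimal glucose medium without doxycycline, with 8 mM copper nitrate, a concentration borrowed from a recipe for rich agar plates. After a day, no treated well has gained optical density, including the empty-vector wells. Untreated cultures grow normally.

**Likely cause:** There is too much copper. Rich media bind much of the metal, so their doses do not transfer to minimal medium.

**What can be ruled out:** A panel with no winners sometimes reflects the host. Strains with working Hap1, such as W303, can conceal the benefit of additional ferredoxin, and strains missing Sod2 or methionine sulfoxide reductases can reverse or abolish it. That pattern has limited support, from ferredoxin and copper alone. This panel is in BY4741, which has the mild Hap1 defect and keeps its antioxidant enzymes. Keep the transformants and lower the dose as you normally would.

**Remedy:**

1. Prepare fresh yeast nitrogen base containing 2% glucose and the necessary supplements. Maintain plasmid selection and continue to omit doxycycline.
2. Expose empty-vector cells to a copper nitrate series that includes zero and several points from 0.6 to 1.1 mM. Extend the range if needed.
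3. Select a concentration that permits slow, steady growth. A doubling time near seven hours is suitable.
4. Start the whole panel from exponential cultures at OD600 0.1. Read treated and untreated wells at 30°C, on at least three independent occasions.
5. Convert doubling times to rates using ln(2)/doubling time, and subtract the matching empty-vector rate.
6. Measure fold overexpression by qRT-PCR and divide each improvement by it, since one promoter can give different expression levels for different genes.

**Once growth returns:** Treat reproducible improvements as leads, because a protein can help merely by working near the real target. Label cells with iron-55, wash, and incubate with or without copper. Immunoprecipitate the candidate and compare its radioactivity, allowing for protein recovery. Then check whether the plasmid restores a downstream process such as Rli1-dependent ribosomal subunit export. For hits and important negatives, see whether a weakened allele causes sensitivity at a dose the wild type barely notices.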